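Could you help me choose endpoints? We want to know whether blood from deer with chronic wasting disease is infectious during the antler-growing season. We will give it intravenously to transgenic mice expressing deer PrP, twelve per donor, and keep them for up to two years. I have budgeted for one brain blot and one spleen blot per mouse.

Budget for pathology as well. In wild-type mice and macaques given vCJD blood by vein, most sick recipients are negative on those two blots, although at least some contain prions. Your strain and host may differ, so build in this check.

First, give a matched group uninfected deer blood and keep it equally long. That helps separate prion disease from the effects of ageing and foreign blood. Examine all mice for weak limbs and tails.

Next, bank fixed and frozen brain, brainstem, spleen and cord from neck to lumbar region, with dorsal roots. Include mice that stay well.

Then immunostain for PrP beside positive and old negative cord, as deposits may be solely spinal. Have coded brain and cord sections graded for vacuolation too, as damage can occur without staining.

Finally, treat unexplained weakness or lesions as suspected disease, rule out other causes, and bioassay a few cases using these same endpoints. Tabulate rates with and without spinal-only, symptom-free and suspected animals, and report no transmission from a donor only after this full assessment.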